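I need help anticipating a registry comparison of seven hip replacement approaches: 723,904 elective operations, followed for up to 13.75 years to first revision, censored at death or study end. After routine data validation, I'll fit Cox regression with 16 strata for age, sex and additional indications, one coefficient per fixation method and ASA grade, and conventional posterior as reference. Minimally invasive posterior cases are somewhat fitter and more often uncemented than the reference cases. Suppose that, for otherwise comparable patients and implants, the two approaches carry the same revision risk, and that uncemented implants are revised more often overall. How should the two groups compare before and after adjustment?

The minimally invasive group should look somewhat worse before adjustment because it contains more uncemented implants, although its better fitness may offset part of that. Adjustment should remove the gap.

Fixation and ASA effects can change with time, with uncemented implants carrying more of their excess risk early, so constant coefficients could leave some confounding behind. But that remainder is only the departure from the average effect, scaled down by the imbalance between groups. It would take a large imbalance and strong time dependence to matter, and the differences you describe sound modest.

Expect a crude hazard ratio probably a little above one, and an adjusted ratio close to one.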